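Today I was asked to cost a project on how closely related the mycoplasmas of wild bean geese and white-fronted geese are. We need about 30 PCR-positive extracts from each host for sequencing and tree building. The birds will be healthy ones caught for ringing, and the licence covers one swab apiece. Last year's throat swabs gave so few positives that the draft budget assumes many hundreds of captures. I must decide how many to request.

My capture target depends on where we swab. Even healthy wild geese carry mycoplasmas mainly in the cloaca, so last year's throats probably concealed most carriers. I will specify gently rotating a synthetic swab against the cloacal lining, 1–2 cm in, followed by genus PCR.

Birds needed equals 30 divided by the positive fraction. Assuming half to three quarters are positive, I need 40 to 60 per host. That assumption has slender support, so I will recalculate from the first catch's cloacal results.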